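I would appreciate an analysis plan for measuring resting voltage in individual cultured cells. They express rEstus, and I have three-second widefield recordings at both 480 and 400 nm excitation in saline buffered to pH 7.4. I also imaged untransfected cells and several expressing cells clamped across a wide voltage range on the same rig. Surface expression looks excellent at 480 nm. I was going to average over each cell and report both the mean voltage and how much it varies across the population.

Take both intensities from the plasma membrane alone, locating it at 480 nm. This matters even with excellent outlines, because internal compartments that barely show at 480 nm may be bright at 400 nm, probably owing to their acidity. Their sensor does not follow surface voltage. Expect a fifth more F400 to make a resting cell read something like 15 mV too depolarized.

The internal share varies, so it would distort the very spread you want to report. A whole-cell calibration accounts only for its average, and your untransfected cells measure autofluorescence without any internal sensor.

First, omit roughly the opening second of illumination to let photoswitching settle.

Second, trace the periphery at 480 nm with a line no thicker than the visible rim. Transfer it to the 400 nm image and erase segments that contact internal spots or show poor surface localization.

Third, measure the surviving pixels at both wavelengths to obtain R = (mean F480 − background480)/(mean F400 − background400). The weak 400 nm signal overlaps autofluorescence, so its background needs particular attention.

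Fourth, select pixels in your clamped cells by the same rule, keeping optics and buffer unchanged. Fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)], where Rmax is the upper plateau, ΔR the span, Vhalf the midpoint, and k the slope factor. Curves from separate cells should nearly coincide.

Fifth, calculate each voltage as V = Vhalf − k·ln[ΔR/(Rmax − R) − 1]. Estimates near the flat ends are unreliable.

Finally, test the selection yourself, since its support is qualitative and limited to rEstus in HEK293T cells. Vary the line thickness and reduce it if reaching inward lowers R. Treat a spare dish with 1 µM gramicidin, which should gather the cells near 0 mV, and examine strongly positive outliers for interior fluorescence at 400 nm.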